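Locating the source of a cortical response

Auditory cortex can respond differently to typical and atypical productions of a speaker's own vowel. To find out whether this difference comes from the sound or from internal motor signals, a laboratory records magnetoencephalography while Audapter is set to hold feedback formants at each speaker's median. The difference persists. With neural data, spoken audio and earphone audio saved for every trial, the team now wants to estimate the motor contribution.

Assigning the surviving response to motor signals requires that heard deviation really was negligible. A clamp setting cannot establish this. Live formant estimation and filtering make errors comparable to natural variation, and as much as half the deviation, or more, may survive. The amount must be measured locally, and its audibility is uncertain.

Begin by reanalyzing both audio channels with a tracker independent of the shifter. Use identical windows, including 5–30% of the vowel, because mid-vowel values cannot describe the sound that drove an early response. Referring each formant to its offline baseline median for that speaker, vowel and window, obtain c = 1200 × log2(F / median) and D = sqrt(c1² + c2²). The fraction remaining for each person is R = mean heard D / mean produced D. Unaltered trials should yield about 1, and tracks should be examined for offsets and measurement faults.

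If R is substantial, the finding is that the neural difference survived partial attenuation. Heard deviation remains a possible cause, so the response cannot be counted as purely motor.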